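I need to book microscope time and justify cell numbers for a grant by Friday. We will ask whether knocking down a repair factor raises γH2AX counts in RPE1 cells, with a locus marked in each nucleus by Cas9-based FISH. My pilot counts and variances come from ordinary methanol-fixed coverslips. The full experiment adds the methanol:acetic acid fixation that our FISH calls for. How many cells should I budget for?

Budget about 50 cells per condition per replicate, then adjust for your observed variance. Your pilot counts should transfer provided you fix in methanol and finish both antibody layers before the acid. That staining stays put without formaldehyde. If acid comes first, histones wash out, most foci vanish, and extra cells cannot recover them. Allow for poorer contrast and lower measured colocalization, but do not inflate numbers for lost foci. Retention has been inconsistent across laboratories, so take one stained coverslip through FISH and compare it with a methanol-only partner before committing.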